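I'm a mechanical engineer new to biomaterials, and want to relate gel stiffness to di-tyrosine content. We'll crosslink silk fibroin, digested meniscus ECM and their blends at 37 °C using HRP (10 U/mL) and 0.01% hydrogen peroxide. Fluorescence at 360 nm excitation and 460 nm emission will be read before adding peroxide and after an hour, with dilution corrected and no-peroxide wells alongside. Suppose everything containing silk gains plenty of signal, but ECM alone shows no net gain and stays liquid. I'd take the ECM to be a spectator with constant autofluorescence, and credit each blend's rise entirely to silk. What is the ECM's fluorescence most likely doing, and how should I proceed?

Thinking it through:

The silk signal shows that the enzyme and peroxide work, while dilution correction and no-peroxide wells account for volume changes and ordinary drift. Those wells cannot reveal what oxidation does to fluorescence already present in the ECM.

Meniscus digest brings fluorescent collagen crosslinks and glycation products that contribute around 360 nm excitation and 460 nm emission. Di-tyrosine is better excited near 315 nm and emits near 410 nm, so the chosen channel catches its tail against a substantial background. Adding roughly 3 mM peroxide with HRP can oxidise existing fluorophores while also coupling accessible tyrosines. The difference after an hour is therefore new fluorescence minus whatever was destroyed, and zero need not mean that nothing reacted.

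Staying liquid does not settle the matter. Collagen is poor in tyrosine, and digestion can remove the end regions that carry much of it, so coupling may produce small linked fragments without a continuous network. In a blend, those same tyrosines could attach to silk and contribute to stiffness. ECM could also consume oxidant that would otherwise crosslink silk. Subtracting a fixed ECM baseline could then understate new fluorescence by an amount that varies with composition, while assigning mixed crosslinks to silk alone.

The likeliest reading, with moderate confidence, is that the ECM loses some native fluorescence, masking a modest gain from di-tyrosine. Its background should not be assumed constant, nor each blend's rise credited entirely to silk.

Record ECM emission spectra before and after the full reaction, exciting at both 315 and 360 nm, to look for opposing changes. For the stiffness relationship, measure di-tyrosine in acid hydrolysates of reacted and unreacted samples by HPLC against a standard, and report it as the total for each blend.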